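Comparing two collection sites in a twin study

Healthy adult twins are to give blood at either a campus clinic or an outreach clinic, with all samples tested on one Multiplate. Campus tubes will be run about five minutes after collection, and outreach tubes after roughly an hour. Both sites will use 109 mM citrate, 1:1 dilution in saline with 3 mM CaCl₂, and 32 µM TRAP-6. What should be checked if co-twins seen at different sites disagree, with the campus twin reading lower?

Each reading comes from platelets gathering on electrodes, and it reflects the sample's age and diluent as well as the donor. With calcium, citrated blood gives about 30% less TRAP aggregation at five minutes than at 30. Calcium trails plain saline by about 20 units early, then leads by about 20 from half an hour on. The campus schedule can therefore create a false difference between twins.

Hold campus tubes for an hour and keep 154 mM NaCl with 3 mM CaCl₂ at both sites. If any must run at five minutes, use plain saline with a separate reference range and do not pool them.

Is the saline fallback certain to work? No, because diluent temperature or loading order could be partly responsible for the reversal. Split a citrate tube from each of five or six donors and run TRAP in both diluents, equally warmed, at five and 30 minutes, exchanging channels between donors. If calcium is higher both times, drop the fallback.

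For this study, test everyone at an hour with calcium before interpreting any twin differences.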